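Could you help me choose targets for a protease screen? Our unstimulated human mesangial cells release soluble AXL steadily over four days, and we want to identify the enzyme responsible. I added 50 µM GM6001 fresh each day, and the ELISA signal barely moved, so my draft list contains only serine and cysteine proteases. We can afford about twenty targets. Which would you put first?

Shedding that accumulates over days can depend on ADAM17 and still largely survive GM6001, even on your dosing schedule. Your list may therefore omit the enzyme you want, so settle ADAM17 before buying the screen. This mismatch is documented only narrowly, and the following plan will show whether it applies to AXL.

Make stable populations with two different lentiviral ADAM17 shRNAs and a non-targeting shRNA. Repeat your four-day collection, confirming depletion by western blot on the first and last days. Divide soluble AXL by cell number, then calculate the reduction as 1 − (knockdown ÷ non-targeting control). Use two isolates and three or more biological replicates.

Alongside this, express TIMP-1, TIMP-2 and TIMP-3 individually against empty vector, checking caspase-3 for apoptosis. A response confined to TIMP-3 supports ADAM17, although TIMP-3 has other targets.

If both hairpins reduce AXL release, put ADAM17 first. If thorough depletion has no effect and the confidence interval rules out a meaningful one, screen elsewhere. Weak depletion or disagreeing hairpins means repeating the test.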